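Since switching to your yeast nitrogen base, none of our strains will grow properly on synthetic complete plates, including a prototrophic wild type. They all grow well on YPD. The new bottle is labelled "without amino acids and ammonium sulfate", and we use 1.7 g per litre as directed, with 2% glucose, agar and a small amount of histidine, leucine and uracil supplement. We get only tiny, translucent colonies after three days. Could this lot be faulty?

The lot is very unlikely to be faulty. Your recipe is missing its nitrogen source, because this formulation supplies vitamins, salts and trace elements but leaves you to add the nitrogen. The small amount in your supplements supports only the tiny, translucent colonies you describe, even for a prototroph. YPD is unaffected because peptone and yeast extract provide plenty.

For each litre, use 1.7 g of the nitrogen base, 5 g of ammonium sulfate, 20 g of glucose, 20 g of agar and your usual supplements. The ammonium sulfate can be autoclaved with the base, and the glucose is best sterilised separately. Your previous bottle was probably the version labelled only "without amino acids", which includes ammonium sulfate and is used at 6.7 g per litre. Using more of the new powder won't substitute for it.

If you are selecting with G418, hygromycin or nourseothricin, use 1 g per litre of monosodium glutamate instead, since ammonium sulfate weakens the selection. Also, histidine, leucine and uracil alone make a supplemented minimal medium, so strains with other requirements, such as met15, lys2, trp1 or ade2, will need those nutrients or a complete supplement mix.

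To confirm the cause, spread 0.5 ml of sterile 25% ammonium sulfate on one of your existing 25 ml plates and let it soak in overnight. Streak the wild type from a fresh YPD culture on this and an untreated plate. You should see normal colonies on the treated one after two to three days at 30°C, and you can rescue the remaining plates the same way.

If the wild type still grows poorly with ammonium sulfate added, send us the lot number and your recipe, ideally with a comparison against another bottle, so that we can investigate.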